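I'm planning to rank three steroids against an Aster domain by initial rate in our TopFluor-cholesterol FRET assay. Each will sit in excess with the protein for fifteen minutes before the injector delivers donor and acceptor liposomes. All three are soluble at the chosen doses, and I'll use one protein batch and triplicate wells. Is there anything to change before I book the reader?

Precipitation would be the usual worry with steroids, but your doses are within their solubility. What concerns me is that the injection that starts the clock also introduces a reservoir for the inhibitor. Whenever a ligand is draining into a new compartment, early activity says little about the activity that follows.

Your liposomes are probably such a reservoir. Steroid-loaded Aster domains show a dose-dependent lag and then transfer rapidly. All three compounds could look like near-perfect inhibitors, leaving you to rank slopes that are mostly noise.

Inject the protein instead. Give each steroid two minutes with the liposomes, at 8 µM each of donor and acceptor lipid, then add protein to 125 nM. The lag should nearly vanish, though inhibition will be incomplete in either order. Collect ten-second readings for ten minutes or more, and if a delay persists, extend the incubation until the traces stop changing. Rank by background-corrected initial slope relative to vehicle, keeping addition order and lipid concentration identical for all three.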